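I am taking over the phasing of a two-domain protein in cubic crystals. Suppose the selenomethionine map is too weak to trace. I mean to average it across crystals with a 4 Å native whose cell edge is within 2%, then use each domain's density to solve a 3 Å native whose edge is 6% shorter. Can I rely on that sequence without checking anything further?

Yes, it works for one such protein at least: the close partner reveals a domain that density modification alone cannot, while the shrunken partner is reported to give nothing interpretable. And yes, the density search places a well-modelled domain confidently, though a poor one is borderline. Whether my protein follows suit needs checking. My close crystal must be non-isomorphous, with high multiplicity and strong outer-shell I/σ. I will run it first, repeat with the shrunken partner and with none under the same mask and protocol, and carry forward the best-connected map.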